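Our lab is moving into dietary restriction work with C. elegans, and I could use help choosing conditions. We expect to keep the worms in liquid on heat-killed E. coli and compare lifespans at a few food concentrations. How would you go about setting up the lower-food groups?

Most people would take a ration that grows healthy worms, make twofold dilutions, and add eggs to each. With heat-killed food in liquid, the very first dilution can stop larvae in dauer. Live food has roughly 30- to 40-fold headroom. These are bench estimates without a documented curve, and the narrow one is for frozen, heat-killed HT115(DE3) in peptone-free S medium, so regard any other preparation's margin as unknown.

Begin by establishing a ration that produces adults. Give each candidate concentration three wells of 25–50 synchronized eggs, and score maturation between days 3 and 5, before the next generation grows up. Stragglers that survive 1% SDS are dauers. With that HT115 preparation, expect adults at 9 × 10^9 cells/mL, and try raising the concentration if they don't appear. Never put experimental larvae on a dilution that hasn't passed with the same food batch.

For the lifespans, grow all the larvae on your proven full ration. Once they are adults, about 72 hours in at 20°C, wash them and distribute them among the dilutions. Keep one group on full food to show which dilutions lengthen life and which starve the worms.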